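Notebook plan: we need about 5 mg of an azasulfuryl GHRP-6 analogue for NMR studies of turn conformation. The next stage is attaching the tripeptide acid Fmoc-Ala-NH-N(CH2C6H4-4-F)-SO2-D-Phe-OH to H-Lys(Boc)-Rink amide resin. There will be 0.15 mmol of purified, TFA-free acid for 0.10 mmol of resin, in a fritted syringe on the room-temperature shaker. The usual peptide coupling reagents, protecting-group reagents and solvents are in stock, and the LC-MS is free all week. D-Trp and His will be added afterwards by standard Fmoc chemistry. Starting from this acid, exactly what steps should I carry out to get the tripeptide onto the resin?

We have only 1.5 equivalents of a precious acid, so we should ask what could consume it in an apparently normal HBTU and DIPEA coupling. We would be trusting the activated acid to survive until it meets the resin amine. But D-Phe here carries a sulfamide NH, and there is an acidic hydrazide NH further along. Counting from that hydrazide nitrogen through the benzylated nitrogen, sulfur, the D-Phe nitrogen, the alpha carbon and the carbonyl gives a six-membered ring. Cyclisation could therefore send our material out with the washes.

How strong is that case? The neutral, acylated nitrogen is a poor nucleophile, so the danger comes mainly from deprotonation and from time spent activated without an amine. Carbodiimide activation with the resin already present and no tertiary base addresses both. Protecting the nitrogen would cost steps and material, with uncertain selectivity between the NH groups.

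We would normally also worry about epimerising a fragment, but this D-Phe has no N-acyl group to form the usual oxazolone. The lysine amine is accessible, and the acid is TFA-free, so there is nothing to neutralise. Even modest conversion on 0.10 mmol should leave room for 5 mg, provided we cap the remaining amines.

Couple without base or preactivation, since cyclisation is a plausible, unproven risk. Swell the well-washed, free-amine resin in DMF and drain. Add the acid and HOBt (0.15 mmol each) in about 2 mL DMF, then DIC (0.15 mmol, 23 µL). Shake overnight at room temperature, then wash with DMF and DCM. Confirm product by LC-MS of a small cleavage, and cap with acetic anhydride in DMF without base before removing Fmoc.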